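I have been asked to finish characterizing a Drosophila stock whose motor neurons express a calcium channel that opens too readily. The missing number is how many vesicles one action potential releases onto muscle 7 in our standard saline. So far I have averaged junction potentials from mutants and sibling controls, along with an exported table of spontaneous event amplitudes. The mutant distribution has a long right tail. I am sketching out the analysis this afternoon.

The tempting move is to trim the tail, or repeat the minis in tetrodotoxin, and divide. But in hyperexcitable terminals even the events that survive toxin or zero calcium can be too large, probably because they include several vesicles. I could miss more than a third of the release.

What I need is stimulation that rarely succeeds. I will leave out the toxin and bring calcium down until failures reach about 80%, finding that point once for siblings and again for mutants. Keeping the stimulus comfortably above threshold, I will accumulate about 100 responses at the proper latency. Their lowest histogram peak, excluding failures, gives q.

Back in standard saline, m = V/[q(1 − V/D)], with V the average junction potential and D the reversal potential minus rest. Resting potential and input resistance must be comparable across solutions.

Since the case for multivesicular minis is only indirect, I want checks. Less calcium should add failures without moving the peak. Also, the low-calcium mean, with failures entered as zero, divided by ln(trials/failures) should approximate q. A higher value would suggest that vesicles are not released independently.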